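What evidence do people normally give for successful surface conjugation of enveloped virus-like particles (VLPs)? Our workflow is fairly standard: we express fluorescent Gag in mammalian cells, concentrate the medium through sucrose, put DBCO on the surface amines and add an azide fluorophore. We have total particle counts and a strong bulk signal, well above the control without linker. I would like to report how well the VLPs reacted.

First test whether co-purified extracellular vesicles could supply your whole signal. Despite their common origin, they can label heavily while most VLPs show no detectable dye.

Obtain the vesicle fraction as f = 1 − (Gag-fluorescent count/scattering count). Divide your corrected mean dyes per particle by f. Compare that with the load on identically cultured and labelled mock-transfection vesicles, at the same vesicle concentration. If the values agree, your bulk reading does not demonstrate VLP conjugation. Production systems differ, so also image yours and report double-positive particles over all Gag-positive particles.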